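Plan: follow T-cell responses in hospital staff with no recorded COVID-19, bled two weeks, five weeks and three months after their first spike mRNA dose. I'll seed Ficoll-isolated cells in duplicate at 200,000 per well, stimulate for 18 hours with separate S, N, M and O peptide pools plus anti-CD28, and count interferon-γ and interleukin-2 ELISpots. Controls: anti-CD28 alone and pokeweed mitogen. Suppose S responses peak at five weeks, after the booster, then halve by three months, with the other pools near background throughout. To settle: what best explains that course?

Let's start with what the cells have seen. The vaccine encodes only spike, so it should expand S-specific T cells and leave the other specificities alone. Our 18-hour stimulation is too short for priming or much division, so spots above the anti-CD28 control mainly count cells already primed in the donor.

Could we be crediting the vaccine with older immunity? Hospital staff can have unnoticed infections, and we have no pre-vaccine bleed. But SARS-CoV-2 infection usually leaves N and M responses too, and ours stay near background throughout. To explain the course, infection would have to spare those antigens in most donors and peak in step with the booster, which is implausible. Cross-reactive memory from seasonal coronaviruses is usually weak in a direct ELISpot. It might contribute some cells to the two-week response, but it would not rise and fall on this schedule unless the vaccine recalled it.

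So we read this as a vaccine-induced, spike-specific T-cell response, expanded by the second dose and then contracting as antigen clears and short-lived effectors die or leave the blood. Provided pokeweed responses hold steady, the halving by three months fits normal settling into memory, and it does not mean protection has halved.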